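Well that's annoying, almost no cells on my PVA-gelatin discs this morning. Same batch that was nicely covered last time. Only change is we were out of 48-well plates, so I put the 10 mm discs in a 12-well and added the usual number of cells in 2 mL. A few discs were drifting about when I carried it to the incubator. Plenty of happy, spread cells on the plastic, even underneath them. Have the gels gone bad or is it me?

Your gels are probably fine, and the plate swap is the likely culprit. A 10 mm disc covers most of a 48-well floor but only about a fifth of a 12-well, so most cells would have missed it anyway. In 2 mL the discs also lifted and drifted, shedding unattached cells and letting them settle underneath.

Go back to 48-well plates when you can. Until then, put the equilibrated discs in empty wells, remove the liquid around them, and pipette your usual cell number onto each in a 30 to 50 µL drop. Allow about two hours in the incubator, with PBS in spare wells to limit drying, and check halfway that the drops are still there. Once the cells have attached, gently add 1 mL of warm medium down the wall. If the discs still float, hold them down with sterile steel or glass rings, which also make handy seeding chambers.

To rule out the gels, try this on two spare discs today. Good coverage tomorrow settles it. If cells sit on top but stay round and rinse off, suspect gelatin loss during storage, particularly if the discs were kept warm in liquid, and make fresh ones.

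Move the seeded discs to a fresh plate before any assay, so cells on the plastic don't contribute to your readout.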